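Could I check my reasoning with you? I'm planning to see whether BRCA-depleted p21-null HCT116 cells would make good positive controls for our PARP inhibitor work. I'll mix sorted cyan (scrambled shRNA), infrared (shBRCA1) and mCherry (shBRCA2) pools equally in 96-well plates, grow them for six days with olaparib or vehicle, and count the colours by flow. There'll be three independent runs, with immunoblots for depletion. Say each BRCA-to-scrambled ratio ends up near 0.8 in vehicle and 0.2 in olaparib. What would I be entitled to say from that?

In a competition assay, all three populations share the same medium, drug and crowding, so each colour ratio records how well a knockdown has grown and survived relative to scrambled. The vehicle wells give you the cost of knockdown alone, and the olaparib wells give you that cost combined with any extra drug sensitivity.

Could scrambled cells simply be outgrowing sluggish knockdowns? They do a little, since the ratio slips from 1 to 0.8 in vehicle, but that is only about a third of a doubling over six days. The same handicap in olaparib would leave you near 0.8 again. Dividing it out gives 0.2/0.8, or 0.25, a further fourfold loss that depends on the drug. If anything, slower cycling tends to protect cells from olaparib, because its damage arises mainly during replication.

So, with the three runs agreeing and the blots confirming depletion, you could say that both BRCA-depleted pools are more sensitive to olaparib than scrambled in p21-null HCT116, with about 75% lower relative abundance after correcting for baseline growth. That figure reflects proliferation and survival together at your dose over six days, so report it as a vehicle-normalised ratio of about 0.25, calculated for each run and given with its spread. Both pools would make good positive controls under those conditions.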